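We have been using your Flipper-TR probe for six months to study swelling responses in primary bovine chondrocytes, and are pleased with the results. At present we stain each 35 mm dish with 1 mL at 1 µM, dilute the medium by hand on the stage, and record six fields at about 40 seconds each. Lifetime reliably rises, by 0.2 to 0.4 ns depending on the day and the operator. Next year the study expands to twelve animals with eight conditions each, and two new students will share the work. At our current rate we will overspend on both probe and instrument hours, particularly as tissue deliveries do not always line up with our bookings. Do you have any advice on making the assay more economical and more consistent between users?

The biggest gains should come from smaller wells and a standardised dilution, as hand mixing and timing are the likeliest sources of your operator differences.

1. Move to eight-well glass-bottomed slides. Staining with 150 to 200 µL at 1 µM cuts probe use at least fivefold. Aliquot the stock, dilute it freshly, and stagger staining so that each well gets the same time.

2. Add a large, fixed volume of prewarmed diluent, such as one equal volume, which mixes more reproducibly than a little water. Make it in batches, check the final osmolality, and include probe if it is present during imaging. Keep the stage temperature fixed.

3. Image fewer fields at set times. Six fields span four minutes, during which chondrocytes may already be regulating their volume. Reanalyse your existing data using only the first three fields, and half the frames if saved. If the result holds, use that, measuring the same cells before and after. Your statistical power comes mainly from the twelve animals.

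4. Separate deliveries from bookings. Cartilage explants can be held in culture medium for a few days, letting you digest at a fixed interval before imaging. Compare fresh and held tissue from one or two animals first. Freezing isolated cells is better for very erratic deliveries but needs the same check. Avoid passaging, which dedifferentiates them.

5. Include an isotonic addition and a standard hypotonic shock in every session, to reveal pipetting artefacts and daily drift. Use one saved acquisition setup and one analysis routine with fixed masking and photon thresholds.

6. Have both students run the same preparation until they agree within about 0.05 to 0.1 ns. Then give each whole animals, with all eight conditions in random order, so that operator is never confounded with treatment.

Before the study starts, run the new format alongside your dishes at the same cell density. If you must keep the dishes, a silicone insert gives similar probe savings.

If hours are still short, try staining live and fixing at a set time while the cells are swollen (4% paraformaldehyde, 15 minutes, room temperature), since the rise can survive fixation. You lose the same-cell baseline, and neither chondrocytes nor storage are validated, so first compare a fixed hypotonic and isotonic pair with your live result, at the imaging delay you would need.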